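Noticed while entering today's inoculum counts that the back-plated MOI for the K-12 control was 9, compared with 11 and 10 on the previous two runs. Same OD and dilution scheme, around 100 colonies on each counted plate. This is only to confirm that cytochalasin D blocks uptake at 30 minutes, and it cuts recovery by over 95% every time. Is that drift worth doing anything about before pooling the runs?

No, go ahead and pool them. With about 100 colonies on a plate, counting error alone is roughly 10%, so MOIs of 9, 10 and 11 are just what you'd expect from identical inocula. Treated and control wells also shared the same inoculum within each run, so the difference cancels out.

Express cytochalasin D recovery as a percentage of that day's control, show the three runs as individual points, and report the MOI as approximately 10 (range 9 to 11). If you want a statistical test, use a paired t-test on the log counts, with one pair per run.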